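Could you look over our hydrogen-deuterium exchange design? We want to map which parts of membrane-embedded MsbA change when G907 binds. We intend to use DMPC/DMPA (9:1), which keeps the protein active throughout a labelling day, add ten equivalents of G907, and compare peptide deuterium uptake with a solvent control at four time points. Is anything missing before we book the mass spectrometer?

An exchange difference map reflects only the protein that the compound actually affects, and the G907 dose needed depends on the lipids. Ten equivalents reduce MsbA's ATPase activity in POPE/POPG (4:1). In your mixture, substantial inhibition requires around 300, so your map could be nearly blank despite healthy protein.

Before labelling anything, reconstitute MsbA in each mixture. Measure ATPase rates with solvent only and with 10, 100 and 300 equivalents, using the same lipid-to-protein ratio, temperature and preincubation time you intend for exchange. Choose a dose that clearly inhibits. Prepare the inhibitor-free reference in the same lipids as the treated sample, so that you don't attribute a lipid effect to G907.

Is changing lipids certain to give you a useful map? No. G907 does inhibit in POPE/POPG, but lower ATPase activity guarantees neither full occupancy nor a measurable change in uptake. It does tell you that you are labelling inhibited protein. Plan on POPE/POPG, and book the instrument once the titration has fixed your dose.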